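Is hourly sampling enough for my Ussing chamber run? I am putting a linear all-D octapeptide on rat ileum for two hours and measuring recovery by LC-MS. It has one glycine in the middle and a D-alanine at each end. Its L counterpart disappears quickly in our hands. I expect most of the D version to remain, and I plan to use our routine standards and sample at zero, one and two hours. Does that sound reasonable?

Yes, go ahead. An all-D peptide can disappoint when it ends in an unblocked glycine, which is achiral and stays open to brush-border trimming. Such a peptide may last only about twice as long as its L counterpart.

Yours has D-alanine at both termini and its only glycine is internal, so that estimate does not apply. Expecting most to survive is sensible, as are your schedule and standards. Stability findings vary between labs, so confirm recovery by comparing your final sample with time zero, as you normally would.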